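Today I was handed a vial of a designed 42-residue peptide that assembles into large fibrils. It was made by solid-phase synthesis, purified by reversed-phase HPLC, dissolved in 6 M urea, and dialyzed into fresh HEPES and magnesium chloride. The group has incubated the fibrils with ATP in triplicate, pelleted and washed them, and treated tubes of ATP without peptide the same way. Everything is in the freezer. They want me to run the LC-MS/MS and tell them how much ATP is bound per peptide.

I need to decide whether these tubes cover every source of ATP. The urea and dialysis remind me that a recombinant protein can come through both with ATP and ADP from its expression host. In that case I would extract protein that had received no ATP and subtract its content, because a protein-free blank would miss it.

This peptide, though, was built on a resin. It has never been inside a cell, and nothing in its purification or assembly supplied nucleotide. There is no host background to subtract. The ATP-only tubes are the appropriate blank, and I can proceed with what I have.

I will resuspend each pellet in a known volume and measure the peptide in a small portion. Recovery will vary with washing, so each tube needs its own denominator. The blanks get the same volume and handling, which accounts for ATP left on the plastic or in residual liquid.

Next I will extract with 80% methanol containing labeled internal standards, clear the extracts by centrifugation, and run them against standards in a verified nucleotide-free matrix. Solvent injections will show whether the instrument carries anything between runs. The gradient must resolve ATP from ADP, since some ATP breaks down to ADP in the source.

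After converting to moles and allowing for the portion removed, I will calculate:

Occupancy = (ATP in the fibril sample − ATP in the ATP-only blank)/recovered peptide monomer.

I will report the mean and its uncertainty, and call it binding if the excess over the blank is larger than the replicate uncertainty. Washing can remove bound ATP, so the figure is a lower bound. If nothing remains, a rapidly dissociating complex is still possible, and testing that would take an equilibrium measurement.

Nobody has asked for a hydrolysis rate, so I do not need a time course. I can thaw the tubes and book the instrument.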